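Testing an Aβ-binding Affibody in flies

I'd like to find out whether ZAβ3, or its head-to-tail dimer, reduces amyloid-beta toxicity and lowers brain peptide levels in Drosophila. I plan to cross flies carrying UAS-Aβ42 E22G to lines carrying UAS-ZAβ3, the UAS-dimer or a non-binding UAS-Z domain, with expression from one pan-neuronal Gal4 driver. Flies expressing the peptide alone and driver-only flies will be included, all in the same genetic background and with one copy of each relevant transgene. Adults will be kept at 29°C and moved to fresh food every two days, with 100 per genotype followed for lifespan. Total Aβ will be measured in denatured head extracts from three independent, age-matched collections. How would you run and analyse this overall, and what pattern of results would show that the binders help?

The comparison that carries this experiment is each binder against the non-binding Z domain. A second UAS transgene could compete for Gal4 and lower Aβ transcription, mimicking clearance, but your Z-domain flies carry the same extra UAS load. Competition would have to be much stronger in the binder lines to explain a selective rescue, which is unlikely with comparable constructs. Comparing Z-domain with peptide-only flies will reveal any such effect, and Aβ transcript measurements can confirm it.

Bound Affibody could also hide an antibody epitope and make peptide seem to disappear. Denaturation should release it, so I would expect little bias. Since small domains can refold on dilution, check recovery of Aβ spiked into binder-containing extract if you use an ELISA.

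I would run the design as planned. Rear all crosses together, collect adults of one sex, distribute each hundred across about ten vials at 29°C, and score deaths at each transfer. Plot Kaplan–Meier curves and compare each binder with Z domain using a Cox model that accounts for vial. Collect heads before appreciable mortality in the peptide-only group, normalise Aβ to head number or total protein, and analyse log values with collection as a block.

The binders help if they extend lifespan towards that of driver-only flies and lower total Aβ relative to Z domain, while Z-domain flies remain close to peptide-only flies. Longer life with unchanged Aβ would indicate neutralisation without clearance. The dimer may do better, because two ZAβ3 units bind one peptide and linking them favours that complex.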